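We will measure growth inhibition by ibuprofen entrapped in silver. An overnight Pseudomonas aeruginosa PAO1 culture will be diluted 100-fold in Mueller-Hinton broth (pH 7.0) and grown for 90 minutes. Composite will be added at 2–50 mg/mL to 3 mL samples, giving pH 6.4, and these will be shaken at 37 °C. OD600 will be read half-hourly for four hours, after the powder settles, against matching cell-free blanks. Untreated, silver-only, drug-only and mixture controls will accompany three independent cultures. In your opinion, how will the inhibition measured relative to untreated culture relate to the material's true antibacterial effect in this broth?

If this experiment gave a wrong answer despite well-behaved controls, the likeliest step would be settling. Cells attached to the powder would sink out of the light path and be scored as inhibited, which a cell-free blank cannot reveal. The silver-only control covers this partly, since the composite's surface may differ. To create strong false inhibition, however, the powder would have to keep removing most of a population that multiplies many times over four hours, while leaving the attached cells unharmed on silver. Dense metal settles far faster than free bacteria, and cells held against it receive the greatest silver exposure. Some overestimate at 50 mg/mL is plausible, but a wholly false effect is unlikely.

Acidification is another candidate, because the untreated culture stays near pH 7.0. To explain substantial inhibition, pH 6.4 would have to slow PAO1 markedly, yet it lies comfortably within this organism's growth range. The shift raises the uncharged fraction of ibuprofen roughly fourfold and could modestly increase its uptake, but that is part of the material's action in this broth. Acidity alone should contribute little, as a culture adjusted to pH 6.4 would confirm.

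Finally, chloride and broth peptides bind released silver, while fine particles can add turbidity. Binding lowers potency compared with water, but is again part of the true effect in this medium. Particle turbidity is largely subtracted by the matching blanks and matters mainly when bacterial OD is very low.

The measured inhibition should therefore track the material's true growth-inhibiting effect in Mueller-Hinton broth reasonably closely, with no substantial inflation from pH. Blank-corrected growth curves can be compared as planned, with the mixture control showing whether entrapment adds anything. The result describes four-hour growth suppression; a claim of killing would need viable counts from the resuspended sample, with the silver neutralised.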